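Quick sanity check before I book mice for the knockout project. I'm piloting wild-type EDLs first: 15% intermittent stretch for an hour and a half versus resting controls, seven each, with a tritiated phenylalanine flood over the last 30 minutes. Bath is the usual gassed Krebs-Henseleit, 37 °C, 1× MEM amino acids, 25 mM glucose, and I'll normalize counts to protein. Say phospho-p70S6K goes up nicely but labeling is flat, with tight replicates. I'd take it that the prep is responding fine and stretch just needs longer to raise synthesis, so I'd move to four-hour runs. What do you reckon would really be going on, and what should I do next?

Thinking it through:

A rise in phospho-p70S6K tells me that the muscle senses stretch, but it doesn't tell me that it can make more protein in this bath. Tight replicates with seven per group argue against a large effect lost in noise. A proper flood should largely equalize precursor labeling, and total protein will barely change in ninety minutes, so neither explanation attracts me.

Could it simply be early? Translation can respond to mTORC1 within tens of minutes, without new ribosomes, so labeling from sixty to ninety minutes is a reasonable window. Oxygen is a more serious concern, because an isolated EDL at 37 °C can develop a hypoxic core. Strong signaling argues against severe energy failure throughout the muscle, although it could come mainly from the outer fibers. Either way, four hours would make that problem worse.

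That brings me to what the muscle has to build with. The standard MEM amino acid supplement supplies the essential set plus a few others, and normally omits glutamine. It also lacks glycine, serine, alanine and several other nonessentials. In cell culture, glutamine is added separately and serum helps cover the rest. Here there is neither, and a small muscle is leaking its free amino acids into a large bath. Leucine and arginine are present to support mTORC1 signaling, so the kinase readout could look healthy while amino acid supply limits the synthetic response.

My leading explanation is therefore an incomplete bath, particularly the missing glutamine, though I hold that with only moderate confidence. I would keep the ninety-minute protocol and compare resting and stretched muscles in the current bath and in gassed, high-glucose DMEM containing glutamine and added nonessential amino acids, matching phenylalanine specific activity between them. If the richer medium reveals a stretch response, I would adopt it. I would hold off on both the four-hour runs and the knockout booking until wild-type muscles show increased labeling.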